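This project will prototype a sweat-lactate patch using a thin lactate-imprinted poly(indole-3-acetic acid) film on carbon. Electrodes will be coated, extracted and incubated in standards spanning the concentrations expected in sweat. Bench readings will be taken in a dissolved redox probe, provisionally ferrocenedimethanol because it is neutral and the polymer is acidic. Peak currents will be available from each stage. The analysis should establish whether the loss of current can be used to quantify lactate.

The first decision will be which probe reports rebinding after extraction. Neither charge nor blocking by the unextracted coating settles this. When imprinted with cefalexin, a thin film of this polymer initially suppresses ferrocenedimethanol, hexaammineruthenium and ferricyanide, yet after extraction it clearly impedes only the anion, ferricyanide. That ranking is not established for lactate, so we will determine our own.

1. We will prepare imprinted films and otherwise identical films without lactate, allowing a fresh film for each measurement.
2. We will collect cyclic voltammograms of all three probes on both electrode types before coating, after polymerization and after extraction, rinsing between steps.
3. We will inspect the extracted films before continuing. Should every probe return to its bare-electrode current, extraction will be made gentler. Should all stay blocked, we will first try fewer deposition cycles or a longer extraction.
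4. We will incubate both film types in lactate standards and in matching lactate-free solution, holding time, volume, stirring and temperature constant. We will then rinse them and repeat the voltammograms.
5. For each probe, we will compute S = (I₀ − I)/I₀ from the extracted film's peak before (I₀) and after (I) incubation.
6. We will select the probe for which S on lactate-exposed imprinted films most clearly exceeds both the non-imprinted and lactate-free values. The largest raw drop will not automatically win, because it could include nonspecific adsorption or changes caused by soaking. If the controls lose just as much current, the film will be redesigned.
7. We will plot S against log lactate concentration for both film types and compare their slopes. Nearly equal slopes will not be reported as evidence of specific binding.

If electrode supplies rule out the full comparison, work will begin with ferricyanide and a non-imprinted control. Otherwise, the probe selected in step 6 will be used for all prototype calibrations.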